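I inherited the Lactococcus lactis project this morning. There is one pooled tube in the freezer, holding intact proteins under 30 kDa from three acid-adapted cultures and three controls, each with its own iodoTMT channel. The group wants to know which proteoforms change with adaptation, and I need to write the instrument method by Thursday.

My default would be 30/40/50% stepped HCD, but energies that sequence intact proteins leave most reporters attached. Only about one cysteine-containing identification in four might be fully quantified, however sensible its ratios look.

I'll therefore schedule two scans on each precursor: 25% CID for the sequence, then 80% HCD for the tags, both as normalized energies. I'll identify fewer proteoforms and quantify about twice as many. Still, I shouldn't promise more than roughly 60% completeness among those with cysteine. That estimate is thinly supported, so I'll check it on an aliquot.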